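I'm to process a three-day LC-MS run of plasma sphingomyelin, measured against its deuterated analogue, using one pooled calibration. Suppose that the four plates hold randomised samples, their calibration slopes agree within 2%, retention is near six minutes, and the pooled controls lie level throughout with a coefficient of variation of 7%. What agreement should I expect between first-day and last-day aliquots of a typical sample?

I'm leaning on a reference across several days, and if it moves independently of its target I'll see differences that aren't there. The shaded face of an ultraviolet-treated mouse ear misleads in that way, losing deep pigment and exaggerating the exposed face's gain. In lipid work, slopes can drift despite a matched deuterated standard, and a pooled curve then pushes early and late values in opposite directions.

That requires the slope to change, though. Here the run's own curves agree and its controls are level, which is exactly when pooling is justified. I'll use the single fit, weighted by 1/concentration. I expect no appreciable offset between days, and differences between the two aliquots with a standard deviation of √2 × 7%, or about 10%.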